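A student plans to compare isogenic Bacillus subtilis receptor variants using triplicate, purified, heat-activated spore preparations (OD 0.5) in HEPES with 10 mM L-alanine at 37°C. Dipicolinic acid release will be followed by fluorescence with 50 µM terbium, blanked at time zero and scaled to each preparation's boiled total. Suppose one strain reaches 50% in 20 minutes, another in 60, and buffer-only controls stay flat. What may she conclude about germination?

The dipicolinic acid she measures starts in the spore core as its calcium chelate, where terbium cannot reach it. Any that leaks during purification is washed away, and properly heat-activated dormant spores retain nearly all of theirs. The time-zero blank removes existing free material, while the flat buffer controls show that spontaneous leakage contributes little. Scaling to each boiled total then corrects for differences in spore number and content.

Once alanine triggers release, the dipicolinic acid has to find terbium, so I checked whether the probe could run out. At OD 0.5, roughly 50 to 100 million spores per millilitre, each holding a few tenths of a femtomole, would supply about 10 to 30 µM. Terbium at 50 µM is in excess and binds it much more tightly than the accompanying calcium does. HEPES and alanine compete weakly, and complex formation is fast compared with these times. Any modest curvature in the response would be shared by both strains and could not plausibly create a threefold gap. The released compound is also stable, and is not appreciably consumed under these conditions.

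What stays behind is the dipicolinic acid in spores that have not yet responded, and boiling counts that too. Because each spore empties within a few minutes after a variable lag, 50% release means that approximately half the population has reached this step. The curve therefore mostly reflects how long spores wait before releasing.

She may conclude that the first strain germinates faster in 10 mM L-alanine, as measured by dipicolinic acid release, reaching half of its total in one third of the time. With isogenic strains and consistent preparations, it is reasonable to attribute this to the receptor variant. She should report the 20 and 60 minute values with the curves. They do not say whether receptor abundance, alanine affinity or signalling differs, and they do not measure outgrowth.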